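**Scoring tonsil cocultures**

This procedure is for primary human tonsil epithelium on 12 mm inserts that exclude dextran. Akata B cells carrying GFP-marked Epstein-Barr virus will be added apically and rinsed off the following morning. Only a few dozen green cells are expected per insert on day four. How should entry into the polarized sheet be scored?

1. Take full-height confocal stacks stained for nuclei, ZO-1 and CD45. Positives can sit atop sealed sheets, which misleads bulk and top-layer counts.
2. Exclude CD45-positive cells, which are leftover donors.
3. Check each positive in XZ and YZ to see whether it shares the junctional belt or overlies it.
4. Inspect unexposed inserts, earlier harvests and apical washes. Overlying cells may predate exposure or may have been expelled, as measles-infected airway cells are.
5. Report the percentage of integrated cells that are positive. List overlying positives separately, crediting them as entry if step 4 favors expulsion.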